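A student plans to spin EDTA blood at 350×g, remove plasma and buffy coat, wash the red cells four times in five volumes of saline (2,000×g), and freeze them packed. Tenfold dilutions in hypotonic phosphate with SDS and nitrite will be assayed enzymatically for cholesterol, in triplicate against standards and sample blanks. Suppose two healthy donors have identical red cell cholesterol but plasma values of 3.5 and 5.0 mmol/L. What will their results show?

Let's follow a red cell out of the tube. It starts surrounded by lipoproteins, and after the gentle first spin some plasma remains between it and its neighbours. Could that be counted as its own cholesterol? Packed cells contain roughly 3 mmol/L, and our donors' plasmas differ by 1.5 mmol/L, so even a 1% difference in results would need about 2% of the final pellet to be original plasma.

Suppose, generously, that the pellet is 30% fluid. Five volumes of saline dilute that fluid about eighteenfold, and four washes give roughly a hundred-thousandfold. Even if we manage only sixfold each time, the difference left between donors is below 0.001 mmol/L, far too little to see.

Does our cell change along the way? It exchanges cholesterol with lipoproteins over hours, but once in saline it has essentially no acceptor to give cholesterol to, and it cannot make any. Brief spins at 2,000×g leave healthy cells largely intact. Freezing and hypotonic buffer then burst it, but we keep the whole lysate, so its membrane stays in the sample and SDS disperses the cholesterol for the enzymes.

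Its haemoglobin is released too, and could add colour or disturb the peroxide-based readout. Nitrite and SDS convert it to a more stable oxidised form, and the sample blank subtracts its absorbance. Any remaining effect on recovery could shift the absolute value, but two healthy donors have similar haemoglobin per volume of packed cells, so it should shift both alike.

We therefore expect the two results to agree within ordinary packing, pipetting and assay error, at roughly 0.3 mmol/L in the diluted lysate. The higher plasma cholesterol will not show through, and the washing is ample as planned.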